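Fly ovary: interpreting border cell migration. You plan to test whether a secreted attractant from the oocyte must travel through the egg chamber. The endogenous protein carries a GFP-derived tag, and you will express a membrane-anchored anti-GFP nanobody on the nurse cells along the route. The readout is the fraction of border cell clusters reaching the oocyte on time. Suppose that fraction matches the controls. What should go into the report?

Image the attractant on the nurse cells, with and without the nanobody, before interpreting migration. A compatible tag does not guarantee capture. In C. elegans, a Morphotrap that works for one ligand fails to visibly capture another, leaving migration normal even though dispersal is required. For your pairing in the ovary, assume neither success nor failure.

1. Prepare egg chambers of the same stage from trap and no-trap females. Use identical imaging settings, sensitive enough for the endogenous signal, and correct for autofluorescence. Ideally, include a tagged ligand this trap is known to capture.

2. Look for extra ligand on the trap-expressing membranes. Seeing the trap's own marker shows only that it is expressed. If the known ligand accumulates and yours does not, the trap is functional but your pairing has not passed.

3. If your ligand accumulates, measure its level in the border cells against controls at the same stage and position. Do this even for clusters that migrate correctly, since normal position does not establish normal exposure.

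4. If it does not accumulate, draw no conclusion about dispersal. Try expressing the attractant's own receptor on the nurse cells as a sink, which needs no recognition of the tag. This works for the worm FGF EGL-17, but is a new pairing here, so check accumulation and depletion again. A sink that removes only part of the ligand can leave many cells correctly placed.

5. To block dispersal, try adding a transmembrane domain to the endogenous ligand. Because this alters the protein, also express the tethered form in cells touching the border cells, in otherwise wild-type flies, and test whether it acts as free ligand does. Without that activity, failed migration could merely reflect a damaged ligand.

If you see both capture and depletion, report that migration tolerates the measured reduction. Otherwise, report the nanobody experiment as inconclusive and build the receptor sink next.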